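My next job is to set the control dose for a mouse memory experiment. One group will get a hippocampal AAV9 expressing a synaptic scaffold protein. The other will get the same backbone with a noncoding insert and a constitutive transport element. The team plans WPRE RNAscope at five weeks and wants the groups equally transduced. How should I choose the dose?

The control makes a different RNA, with no protein-coding frame and an added transport element, and RNA is what we're staining for. In rat midbrain, a null scAAV5-CBh with that element gives weaker WPRE signal than its α-synuclein counterpart, even at 1.5 times the dose. Nuclear retention or faster decay is only a guess, and low potency is also possible. I can't assume the gap carries over to mouse hippocampus, so I'll test our pair.

I'll begin with droplet digital PCR, requiring consistent titers across replicate dilutions, and give a few mice equal genome doses. On their sections, I'll first ask whether labeling reaches throughout the intended region. A poor preparation might still spread well, so the deciding comparison will be WPRE signal against vector DNA in hippocampal tissue.

Simply adding control vector until the slides look alike could leave the groups unequally dosed, and I can't presume the excess is harmless.

If DNA and signal both match, density is usable at this time point. If control DNA falls short, I'll check the lot and surgery. If only the signal falls short, I'll prescribe equal doses and stop judging delivery by density.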